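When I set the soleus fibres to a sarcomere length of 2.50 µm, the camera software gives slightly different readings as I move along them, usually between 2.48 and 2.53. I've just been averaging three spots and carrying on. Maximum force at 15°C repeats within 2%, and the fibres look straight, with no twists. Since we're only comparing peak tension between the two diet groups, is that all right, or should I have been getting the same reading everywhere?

Yes, that's all right. A range of 2.48 to 2.53 µm is only about 1% either side of your target, which is normal for real fibres and camera measurements. It will have a negligible effect on peak tension, and force repeating within 2% suggests the preparation is stable.

Keep averaging three spots in the relaxed fibre, away from the attachments, and do it the same way for both diet groups.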